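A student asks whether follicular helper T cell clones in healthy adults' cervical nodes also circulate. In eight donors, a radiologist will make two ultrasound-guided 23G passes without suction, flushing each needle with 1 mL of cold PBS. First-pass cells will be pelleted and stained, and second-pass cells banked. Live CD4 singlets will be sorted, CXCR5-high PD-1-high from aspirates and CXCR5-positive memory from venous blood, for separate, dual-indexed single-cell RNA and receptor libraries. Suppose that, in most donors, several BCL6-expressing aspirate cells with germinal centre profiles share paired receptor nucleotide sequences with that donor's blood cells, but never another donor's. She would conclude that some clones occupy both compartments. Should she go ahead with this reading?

Blood entering the needle is the most obvious way for a node and a venous sample to appear to share clones. Sampling without suction reduces this contamination but does not remove it, so overlap among unselected CD4 cells would be ambiguous. Here, though, the matching aspirate cells are CXCR5-high and PD-1-high, and individually express BCL6 within a germinal centre programme. Such cells are essentially absent from healthy blood, where even activated follicular helper-like cells express little BCL6. Contaminating blood is therefore a poor explanation for these particular matches.

Technical transfer of sequences is the next possibility. Separate libraries prevent ambient RNA from passing between compartments during capture, and dual indexing suppresses read misassignment. The absence of matches between donors further argues against general cross-contamination. A doublet could join a germinal centre transcriptome to a blood cell's receptor, but singlet gating and the stringent aspirate sort make that unlikely to recur in several cells across most donors.

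Unrelated T cells can also converge on the same receptor, particularly in one chain or at the amino acid level. Identity of both chains at the nucleotide level is far stronger evidence of common ancestry. Using a single pass limits yield and samples only part of the node, but this would mainly hide shared clones rather than create them. Shared ancestry cannot establish that germinal centre cells themselves leave the node, or in which direction their relatives travel, but her conclusion requires neither.

She should go ahead with this reading. The risk that contamination or coincidence produced the pattern appears low, and she can be quite confident that some clones have members in both the cervical node and the blood.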